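A measurement can survive rough treatment whenever the little that it requires survives.

Alkaline extraction separates DNA strands, which ought to defeat sequencing preparations that need them paired. Yet certain alkaline bacterial extracts, once precipitated and cleaned, make good libraries. Sufficient DNA remains usable or becomes so again, by an unknown route.

Similarly, the detergent Empigen removes loosely attached proteins from RNA. The exon junction complex, deposited during splicing, is locked around the strand and stays put. Pulling on one of its subunits still retrieves the RNA, with no crosslinking needed.

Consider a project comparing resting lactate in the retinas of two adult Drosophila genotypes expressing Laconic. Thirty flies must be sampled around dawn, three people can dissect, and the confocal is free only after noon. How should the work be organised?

Preservative would correspond to the alkali or detergent, and the sensor to the material that persists. Assuming that only living retinas can report would sacrifice the dawn sampling, perhaps needlessly. Unlike the RNA clamp, however, the sensor has no established reason to hold its state, so test it first.

In adult mushroom bodies, fixed Laconic reports relative resting differences, including raised γ-lobe YFP/CFP, meaning less lactate, after Ldh knockdown. Borrow that procedure: dissect in PBS and fix for 30 to 45 minutes in ice-cold 4% paraformaldehyde. Pilot it on retinas pre-bathed in 40 mM lactate or PBS and stored until afternoon. Lactate should lower the ratio. If it does, fix both genotypes at dawn for one duration and image later.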